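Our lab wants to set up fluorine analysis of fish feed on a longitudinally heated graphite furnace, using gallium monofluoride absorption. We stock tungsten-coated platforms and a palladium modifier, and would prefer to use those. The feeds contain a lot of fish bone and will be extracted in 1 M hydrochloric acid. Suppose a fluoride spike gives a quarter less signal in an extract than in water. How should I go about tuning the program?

Most people would first turn up the vaporization temperature, perhaps to 1600 °C, to drive fluorine out of the minerals. Start at about 1300 °C instead.

With zirconium-coated platforms and palladium–zirconium modifier, standards and feed extracts give their largest signal near 1200 °C. In simple 0.1 mg/L fluoride solutions on that setup, moving from 1300 to 1600 °C creates a loss of about a fifth from 200 mg/L calcium. It also lifts the overestimate from phosphate, at 400 mg/L phosphorus, from around 20% to around 50%. Your furnace and modifier may give different biases, so proceed as follows.

1. Set up the program. A workable reference is to preheat gallium and palladium–zirconium modifier to 1100 °C on a zirconium-coated platform, cool, inject the sample with extra gallium and sodium acetate, and pyrolyze at 500 °C. Run the checks below with whichever coating and modifier you will actually use.

2. Prepare three solutions of 0.1 mg/L fluoride in matching acid. Leave one plain, add calcium to another and add phosphate to the third, at your diluted extracts' levels. Keep the minerals apart, or a low bias can hide a high one.

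3. Measure replicates at 1300 °C and at any hotter setting you are considering. Percent recovery is 100 times the test signal divided by the plain standard's signal at the same temperature.

4. Dilute real extracts toward 0.1 mg/L fluoride and use standard addition. This is the way to deal with a weak spike response. Even at 1300 °C, the reference setup loses about 10–30% of its signal in 0.5–1.5 M hydrochloric acid.

5. Look for phosphate structure across the 211.248 nm line. Additions compensate for altered sensitivity, but overlapping absorption stays in the result.

Adopt about 1300 °C for routine work unless you validate a hotter program for these fish feeds.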